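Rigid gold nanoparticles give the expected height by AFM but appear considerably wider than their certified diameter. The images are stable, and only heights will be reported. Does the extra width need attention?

No, the extra width is normal tip broadening and does not affect the heights you are reporting. The side of the tip touches each particle before the apex reaches it, so the image spreads sideways, while the top is still measured correctly. For example, a 20 nm sphere scanned with a tip of 10 nm radius appears about 40 nm wide at its base.

Carry on with the same probe. Measure the maximum height of isolated particles relative to the nearby substrate, and mask the particles when flattening so that the baseline is not distorted. Keep roughly ten or more pixels across each one to catch its top. In the methods, state that diameters were taken from heights.

You only need to change the tip if particles start appearing doubled, or if the broadening grows enough to stop you separating neighbors.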